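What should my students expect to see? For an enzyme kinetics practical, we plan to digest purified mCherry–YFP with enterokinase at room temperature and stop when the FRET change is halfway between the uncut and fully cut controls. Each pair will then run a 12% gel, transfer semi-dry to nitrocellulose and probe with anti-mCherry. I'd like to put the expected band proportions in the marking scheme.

Your scheme would be predicting signal from numbers of molecules, across two different species. That only works if each gives the same signal per molecule. If one is preferentially lost on the way to the detector, an even mixture looks lopsided.

At your stopping point, about half the mCherry should be free, but its band may be far weaker than the fusion's. Students could conclude that their digest barely started, and you could mark down correct work.

Anti-mCherry blots can under-detect free mCherry badly enough to give estimates five to nine times below those from the YFP side. A free band holding a tenth of the signal would be no surprise. The evidence is narrow, though, and inefficient transfer is only a proposed cause, so don't print that number either.

Rehearse with the class's antibody and apparatus. Load equal amounts of uncut and fully cut protein, and take k as the cut lane's free band divided by the uncut lane's fusion band. Half cleavage should give a signal share of k/(1 + k). Check the halfway sample with anti-GFP too, and mark actual cleavage against the FRET value.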